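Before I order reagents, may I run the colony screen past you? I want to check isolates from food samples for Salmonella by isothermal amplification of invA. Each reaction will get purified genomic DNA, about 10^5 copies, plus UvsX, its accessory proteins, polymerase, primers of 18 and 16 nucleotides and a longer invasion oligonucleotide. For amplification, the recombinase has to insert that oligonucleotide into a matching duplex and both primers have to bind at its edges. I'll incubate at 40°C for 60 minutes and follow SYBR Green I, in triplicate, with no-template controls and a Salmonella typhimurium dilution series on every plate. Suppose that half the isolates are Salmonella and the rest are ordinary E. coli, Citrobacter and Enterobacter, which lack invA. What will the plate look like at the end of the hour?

The main question is whether 40°C allows enough mismatched priming to amplify DNA from the other enterobacteria. Short primers can bind imperfect sites at this temperature, and UvsX tolerates some mismatches. The no-template controls would not reveal this, because they contain no genomic DNA.

Exponential amplification, however, demands much more than an occasional mispriming event. Primers of 16 and 18 nucleotides are too short to support efficient UvsX-mediated invasion themselves, so they depend on the longer oligonucleotide to open the duplex. A false target would need substantial homology to that oligonucleotide, with usable sites for both primers immediately beside it and correctly oriented. A genome of about five million bases will contain scattered partial primer matches, but is very unlikely to contain that whole arrangement when invA is absent. Isolated extensions would not yield a product that could be repeatedly invaded and copied.

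Background fluorescence and oligonucleotide artefacts are smaller concerns. The input of 10^5 genomes is roughly 0.5 ng of DNA, which should contribute only a small, steady SYBR signal. Primer dimers lack the invasion region and should amplify poorly, assuming the invasion oligonucleotide has the usual non-extendable 3′ end. Any such artefact would also tend to appear in the no-template wells.

At the end of the hour, the Salmonella half of the isolates should be strongly fluorescent, having produced sigmoid curves at about the same time as the 10^5-copy standard. The E. coli, Citrobacter and Enterobacter wells should remain at baseline, as should the no-template controls. The dilution series should rise progressively later as input falls, with any dropouts confined to its lowest levels. Positive wells may reach similar plateaus, so onset time will be more informative about input than final brightness. The screen should separate the two groups clearly as planned.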